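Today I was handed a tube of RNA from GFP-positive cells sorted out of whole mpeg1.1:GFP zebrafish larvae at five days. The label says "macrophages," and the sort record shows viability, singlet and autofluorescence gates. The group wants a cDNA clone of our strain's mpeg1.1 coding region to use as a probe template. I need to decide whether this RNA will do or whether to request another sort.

I would want independent evidence of cell identity if I were measuring macrophage expression. These gates also admit NK-like cells, neutrophils, metaphocytes and dendritic-like cells, because each makes its own *mpeg1.1* RNA.

But I have only been asked to clone that transcript. Any cell expressing it supplies useful template, and I am attributing no expression level to any cell type. This tube will do. I will check RNA integrity, reverse-transcribe, amplify with a proofreading polymerase alongside a no-RT control, and clone and sequence the product.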